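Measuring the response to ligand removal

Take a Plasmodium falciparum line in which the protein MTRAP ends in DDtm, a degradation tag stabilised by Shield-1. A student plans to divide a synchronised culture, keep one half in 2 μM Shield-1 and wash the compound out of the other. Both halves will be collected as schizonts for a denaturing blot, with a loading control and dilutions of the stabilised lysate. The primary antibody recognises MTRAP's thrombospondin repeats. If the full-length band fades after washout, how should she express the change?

Divide each full-length band's signal by its loading control, using an exposure that the dilutions show to be linear. Then calculate depletion as 1 − (washout signal / Shield-1 signal). If the washout band is invisible, the faintest detectable dilution sets an upper bound on what remains.

A faint band misleads when the antibody cannot recognise the tagged protein. On denaturing blots of P. falciparum, serum against MTRAP's short C-terminal tail detects native MTRAP but misses the protein once DDtm is attached to that tail. The lane then lacks a band even though the fusion is present.

The student's antibody binds the thrombospondin repeats, which lie away from the tag, and antibodies to this region do reveal full-length MTRAP-DDtm. Her two samples also contain the same fusion at the same parasite stage, so a difference in normalised signal reflects a difference in amount. She should run the blot as designed and report any fall as depletion of the full-length fusion.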